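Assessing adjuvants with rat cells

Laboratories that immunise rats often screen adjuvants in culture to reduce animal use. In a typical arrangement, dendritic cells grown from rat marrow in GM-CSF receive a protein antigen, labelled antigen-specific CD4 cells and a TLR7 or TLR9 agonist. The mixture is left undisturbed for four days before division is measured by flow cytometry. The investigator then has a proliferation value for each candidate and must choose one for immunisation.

The agonist stays with the dendritic cells throughout priming. In mouse cultures this suppresses proliferation through nitric oxide and prostaglandin E2 together, so NO synthase blockade alone is largely ineffective. Test for this in rats by comparing solvent, 40 μM L-NMMA, 10 μM indomethacin and their combination, each relative to its antigen-only baseline. Validate the doses by measuring nitrite and prostaglandin E2.

Rescued rankings can also mislead. Lower mediator output and milder suppression without drugs may better indicate expansion in animals. This relationship is provisional even in mice, so confirm the choice in immunised rats.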